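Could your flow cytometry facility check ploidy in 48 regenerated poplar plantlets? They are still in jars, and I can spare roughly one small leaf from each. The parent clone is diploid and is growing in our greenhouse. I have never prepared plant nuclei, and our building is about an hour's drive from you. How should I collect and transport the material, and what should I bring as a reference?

Yes, one small leaf each should be plenty, as about 0.5 to 1 square centimetre usually gives enough nuclei. Bring the leaves fresh and intact, and leave the nuclei preparation until you are here, because it is best done just before measurement. Arrange a date with us first, allowing about a day for 48 samples. Ideally, send a few parent leaves ahead for a trial, since poplar phenolics can spoil a preparation and the buffer may need PVP or a reducing agent.

Collect on the morning of the run, or the day before if necessary. Working in the hood, take a young, fully expanded green leaf from each plantlet, avoiding callus and adhering agar. Immediately fold it in barely damp paper towel and seal it in its own bag, numbered to match the jar, because in vitro leaves wilt within minutes. Carry the bags in a cool box at about 4 to 8°C, with a towel between them and the ice packs. Do not freeze or fix them. For any plantlet too small to sample confidently, bring the closed jar, kept upright and out of the sun.

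Your diploid parent is the right reference. Bring five or six young, healthy leaves packed the same way, plus some from in vitro parent shoots if you have them, as these often give cleaner peaks. The parent sets the diploid peak position, and a tetraploid's main peak will sit at twice that value. Doubtful samples can be chopped together with parent tissue to confirm a shift. You only need another species of known DNA content, such as tomato, if you want genome size or finer comparisons.

Where size allows, ask for half of each leaf to be saved for a repeat, and keep every plantlet until the results are back. Retest any polyploid or mixed ones on new growth after potting, since regenerants can be chimeric. This screen will not reliably detect single chromosome gains or losses.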